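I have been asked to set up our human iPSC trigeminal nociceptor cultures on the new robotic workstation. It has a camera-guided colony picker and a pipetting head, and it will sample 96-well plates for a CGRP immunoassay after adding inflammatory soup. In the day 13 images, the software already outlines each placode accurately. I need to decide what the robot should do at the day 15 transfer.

The picker is tempting, but it would leave behind the flat cells that apparently keep these neurons peptidergic. I would be automating the loss of CGRP. Instead, I'll have the pipetting head harvest whole wells with Accutase and gently disperse everything. It will dispense onto Matrigel, in maturation medium containing 2 µM forskolin, at 200,000 cells/cm², counting every cell type. For 0.32 cm², that means 64,000 per well. The evidence is sparse and this scaling is extrapolated, so I'll also try neighboring densities, checking overgrowth and soup-evoked release from day 55.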